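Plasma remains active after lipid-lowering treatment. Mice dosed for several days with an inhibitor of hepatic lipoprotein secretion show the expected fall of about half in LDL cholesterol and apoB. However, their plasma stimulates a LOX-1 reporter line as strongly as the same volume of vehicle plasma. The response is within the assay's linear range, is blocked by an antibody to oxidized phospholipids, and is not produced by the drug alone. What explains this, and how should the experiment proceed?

Most likely, oxidized LDL has not fallen. Mice keep oxidizing the LDL that remains, and half as many particles, each twice as oxidized, would leave exposure unchanged. This offset is uncertain for your regimen, so measure oxidized phospholipid (E06 antibody) and apoB in equal plasma volumes. Judge depletion per mL, reporting E06/apoB separately. Alternatively, the activity resides on HDL, extracellular vesicles or plasma proteins, which also carry oxidized phospholipids.

Fractionate equal volumes of fresh EDTA plasma from both groups by size exclusion, adding about 20 µM BHT at collection. Exchange fractions into assay medium and test each with and without the antibody, alongside an isotype control, LOX-1 blockade and recombined fractions to check recovery. ApoB depletion with polyethylene glycol is quicker, although it can also precipitate vesicles.

If activity stays with LDL, compare activity and lipid hydroperoxides at equal apoB, and check liver triglyceride for steatosis. Then reduce oxidation too, for example with Nox2-deficient mice, comparing drug with vehicle within each genotype. If activity falls, oxidized but not native LDL should restore it. You could also try increasing LDL clearance, remeasuring oxidized LDL.

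If activity lies outside LDL, confirm the carrier by depletion and add-back, starting with apoA-I for HDL fractions. Void-volume activity calls for density separation of vesicles from large lipoproteins.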